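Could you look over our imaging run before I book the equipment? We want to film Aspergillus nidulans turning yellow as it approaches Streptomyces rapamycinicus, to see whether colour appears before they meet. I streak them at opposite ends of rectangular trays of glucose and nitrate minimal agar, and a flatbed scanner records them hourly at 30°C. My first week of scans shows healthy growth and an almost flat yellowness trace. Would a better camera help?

Change the trays first. Even minimal agar grows mycelium so dense that induction barely shows, possibly because each cell receives too little inducer.

Pour buffered salts agar with no added carbon or nitrogen. Cut two 15 mm wells, varying their separation between trays. Fill one with your minimal agar for the fungus and the other with M79 agar for the bacterium, and inoculate only these plugs. Scan for about a week, measuring the thin hyphae spreading towards the bacterium. Include a fungus-only tray to check that starvation alone produces no colour.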